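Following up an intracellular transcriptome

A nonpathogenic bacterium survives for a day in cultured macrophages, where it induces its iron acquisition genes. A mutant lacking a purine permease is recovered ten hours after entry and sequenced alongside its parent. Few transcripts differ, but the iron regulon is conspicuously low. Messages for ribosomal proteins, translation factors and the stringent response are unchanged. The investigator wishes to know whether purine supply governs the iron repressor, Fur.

The same profile would arise if the mutant had stopped inducing genes altogether. The largest gaps would simply appear where the parent changed most. Unchanged translation and stress transcripts cannot settle the matter, because an idle cell may retain them in ordinary proportions.

The deciding experiment asks the bacteria to make an unrelated protein inside the macrophage. Equip both strains with an anhydrotetracycline-inducible fluorescent reporter and verify it in culture. Treat separate wells with 300 ng/mL for two hours, beginning at one hour or ten hours, alongside vehicle controls. The early pulse establishes that the inducer reaches the mutant and the reporter works there.

For each biological replicate, divide the bacteria brighter than the vehicle threshold by all independently labelled bacteria. Only a minority may respond, so always compare with time-matched wild type, which must itself respond. Measure viable counts in parallel.

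Loss of the response in living mutants indicates quiescence, whereas a preserved response justifies studying Fur or local conditions. The supporting evidence is limited to one species, so each new organism needs testing.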